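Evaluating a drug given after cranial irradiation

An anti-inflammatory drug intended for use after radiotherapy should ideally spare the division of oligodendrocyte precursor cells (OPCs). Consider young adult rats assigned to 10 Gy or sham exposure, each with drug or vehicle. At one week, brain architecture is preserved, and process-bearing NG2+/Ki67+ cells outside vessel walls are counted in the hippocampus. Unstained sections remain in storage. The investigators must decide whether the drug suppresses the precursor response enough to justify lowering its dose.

The dosing decision requires counts from which Iba1+ cells have been excluded. Microglia in the cell cycle can be NG2-immunoreactive and commonly remain ramified, even where architecture is preserved. In young adult rats, their density climbs approximately eightfold a week after 10 Gy. A drug that merely restrains microglial division could therefore lower the NG2+/Ki67+ count and appear to harm OPCs.

The two populations are separated in five steps.

1. Sections from all four age-matched groups are labeled simultaneously for Iba1, NG2 and Ki67. CD68 is unsuitable because it leaves many microglia unmarked.
2. Every Ki67+ nucleus is examined in confocal planes about 0.5 µm apart. Only labeling that encloses the nucleus is accepted, as NG2+ processes frequently abut microglia.
3. Iba1+ cells are assigned to microglia or macrophages irrespective of NG2. Nonvascular cells with NG2 and without Iba1 are presumptive OPCs.
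4. Additional sections are labeled for NG2, Iba1 and PDGFRα to verify that nearly all NG2+/Iba1− cells carry PDGFRα.
5. Each dividing population is reported per cubic millimeter, by group, region, age and time point.

Contamination, c, is the proportion of NG2+/Ki67+ cells that also contain Iba1. For the drug and vehicle arms separately, the corrected radiation response equals the pooled fold change × (1 − c_irradiated)/(1 − c_sham). Each group needs its own measurement, since no reference value is established and the drug may alter it.

A deficit that persists among Iba1− cells supports concern about OPC proliferation. A deficit confined to Iba1+ cells gives no such reason to lower the dose. Neither outcome establishes a change in OPC population size or in the supply of oligodendrocytes. Without restaining, the endpoint must be reported as proliferating NG2+ cells, possibly including both OPCs and microglia, and it cannot settle the dosing question.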